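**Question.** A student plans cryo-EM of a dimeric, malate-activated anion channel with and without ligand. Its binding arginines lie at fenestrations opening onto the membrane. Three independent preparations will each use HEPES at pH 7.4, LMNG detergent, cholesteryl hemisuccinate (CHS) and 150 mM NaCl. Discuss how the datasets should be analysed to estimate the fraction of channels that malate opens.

**Model answer.** All replicates contain the same stabiliser, so their agreement says nothing about its influence. At high local concentration, a supposedly passive additive can prevent a structural transition. Thus iodixanol, included in collagen gels for optical clarity, keeps the collagen from forming fibrils.

Here the additive is CHS, enriched in micelles, and the threatened transition is unplugging of the pore. Its sterol can bind in the fenestrations and its succinate at the malate sites, probably holding channels in lipid-blocked states. The estimate could be reproducibly near zero, inviting a mistaken appeal to missing voltage.

Analysis cannot recover absent states, so the student should first make the preparations without CHS from solubilisation onward. Datasets with and without malate then need equally thorough classification on the pore and fenestrations, without twofold symmetry. Classes should be scored by lipid density and side chains, as their backbones may be nearly identical. The result should be reported as the fraction unplugged, because a wide pore at zero voltage need not conduct.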